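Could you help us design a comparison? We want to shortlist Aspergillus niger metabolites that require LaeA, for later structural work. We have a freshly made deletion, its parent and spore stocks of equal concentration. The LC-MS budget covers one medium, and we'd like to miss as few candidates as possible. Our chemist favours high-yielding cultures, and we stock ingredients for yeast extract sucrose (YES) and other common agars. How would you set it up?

Be careful about letting yield choose the conditions for a test of necessity. When an organism has everything it could want, it may cope without a component that it otherwise relies on. Zebrafish researchers meet this with steroid-weakened muscle, which can look sound in resting larvae and tear once warmth gets them swimming, probably because only then does it bear much force.

Your deletion on YES would resemble the resting larva. You would see plenty of peaks, but strike real targets off the shortlist because the mutant still made them. Specifically, asperrubrol, atromentin and JBIR86 persist without LaeA on YES, yet require it on Czapek yeast autolysate (CYA) agar. Richness may open another route to activation, but that is unproven.

Spend the budget on CYA, where the parent makes nearly as many compounds. Use the standard recipe, including 30 g sucrose, 5 g yeast extract and 3 g sodium nitrate per litre. Incubate for seven days at 25 °C in darkness, extract three plugs per plate, and shortlist the parental peaks that the mutant loses, reporting them as LaeA-dependent on CYA.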